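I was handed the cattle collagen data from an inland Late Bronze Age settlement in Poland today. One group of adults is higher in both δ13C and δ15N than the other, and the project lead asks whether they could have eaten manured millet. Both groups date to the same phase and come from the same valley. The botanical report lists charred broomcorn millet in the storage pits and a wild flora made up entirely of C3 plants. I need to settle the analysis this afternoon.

Could wild forage lift both values? That can happen where animals graze wild C4 herbs, which in some dry grasslands run about 2‰ above C3 herbs in δ15N, though reports are mixed and need local checking. There I would subtract the offset times the difference in C4 intake.

But this wild flora is all C3, so the C4 signal points to millet and I have no wild contribution to subtract. I'll compare the group means as usual, report a clear joint rise as consistent with manured millet fodder, and check the charred grain's δ15N.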